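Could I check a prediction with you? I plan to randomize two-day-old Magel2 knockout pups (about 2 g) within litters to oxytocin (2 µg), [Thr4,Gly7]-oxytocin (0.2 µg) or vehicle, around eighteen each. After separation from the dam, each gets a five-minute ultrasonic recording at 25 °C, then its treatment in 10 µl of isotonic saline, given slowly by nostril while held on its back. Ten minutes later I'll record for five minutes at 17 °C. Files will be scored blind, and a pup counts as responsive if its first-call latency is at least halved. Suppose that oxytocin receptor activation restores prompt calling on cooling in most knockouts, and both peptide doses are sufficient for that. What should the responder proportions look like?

Let's start with what nasal dosing relies on in adult rodents: an absorptive lining, time for uptake and an airway that stays clear. Our pups have permeable mucosa and very short distances for peptide to travel, so ten minutes is reasonable, and we are taking both doses as sufficient.

The airway is where they differ most. Ten microlitres is a lot for a 2 g animal that breathes through its nose, and a single bolus could obstruct it or be aspirated. We are giving it slowly, however, so excess can be swallowed or drain between droplets. To erase the contrast, breathing would have to remain impaired in many pups ten minutes later. That seems unlikely with tiny droplets and pauses, provided we see normal breathing and colour before recording.

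Could restraint and a wet nose themselves shorten latency and mimic the drug? They might shift it, as might repeat testing, and a variable latency will sometimes halve by chance. But our randomized vehicle littermates get the same restraint, liquid, wait and cooling. Handling therefore cannot create a peptide advantage. It could hide one only by making most vehicle knockouts respond, which is a lot to ask of a brief stimulus ten minutes earlier. We should keep all pups equally warm during the wait so that 17 °C remains a fresh cooling step.

On your assumptions, we should see a majority responding in both peptide groups and a minority, probably not zero, with vehicle. As a rough illustration, that could be 12 to 15 of 18 with each peptide against 2 to 6 of 18 with saline. The two peptides should look similar at this sample size, and rescue by the selective analogue would support action through the oxytocin receptor.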